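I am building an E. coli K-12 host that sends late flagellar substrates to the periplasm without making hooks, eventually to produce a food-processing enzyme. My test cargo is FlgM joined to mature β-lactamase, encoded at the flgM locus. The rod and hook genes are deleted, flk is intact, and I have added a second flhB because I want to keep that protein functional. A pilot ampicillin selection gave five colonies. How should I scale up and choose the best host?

Choose by export route before you rank by resistance. Your extra flhB hides the commonest mutants, so rare ways into the periplasm become prominent. Chief among them are prl alleles of secY, which allow Sec to take cargo with no signal peptide. They can make up about half the survivors in Salmonella lacking Flk. Your share could be higher, because the main flagellar alternative, a partly defective pore, appears to need Flk absent. The evidence is sparse and E. coli may differ, so run a Δflk parent alongside yours.

1. Grow ten or more separate cultures of each parent, maintaining expression of the added flhB. Plate around a billion cells per culture. Bile-salt agar with 15 µg/mL ampicillin is a starting point to titrate against each parent. Replica-plate, then pick both large and small colonies.
2. Knock out fliP in a copy of each candidate, including the pilot five. This is the deciding test. Continued resistance disqualifies the host, even if its cargo gene is perfect. Look for a secY mutation or a deletion placing the flgA signal peptide on the cargo.
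3. Take the candidates that required fliP and sequence fliQ, fliP and fliR. Delete fliK and, separately, return flk to those lacking it. Either should shut off late export caused by a pore defect. Such pores probably delay FliK long enough to switch FlhB without any hook. Strains missing FlhB's cleaved domain will not need FliK.
4. Introduce FlgE-Bla and FliK-Bla individually in place of your reporter, still without rods, and measure ampicillin MICs. Most pore mutants give lower values, though not all. A host can therefore switch readily yet export poorly, so check enzyme yield directly.
5. Should one allele dominate independent cultures, test it against a wild-type copy. If it is recessive, keep that copy in the parent and select again.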